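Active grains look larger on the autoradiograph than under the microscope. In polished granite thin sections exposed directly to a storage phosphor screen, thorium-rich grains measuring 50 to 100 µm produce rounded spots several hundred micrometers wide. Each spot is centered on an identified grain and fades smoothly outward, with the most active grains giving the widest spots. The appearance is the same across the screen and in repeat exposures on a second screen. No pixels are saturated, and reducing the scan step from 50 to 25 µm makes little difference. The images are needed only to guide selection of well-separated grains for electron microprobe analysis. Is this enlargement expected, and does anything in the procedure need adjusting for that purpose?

Yes, the enlargement is expected, and nothing needs changing for selecting well-separated grains.

Radiation leaves each grain in all directions, and beta particles from the thorium decay series can travel hundreds of micrometers or more through rock, glass and phosphor. The readout laser also scatters within the phosphor layer. Together these readily turn a 50 to 100 µm grain into a rounded spot several hundred micrometers across. More active grains look wider because more of their faint outer halo rises above background. The blur is already much broader than your scan step, which is why 25 µm makes little difference.

Keep scanning at 50 µm, use the spot centers to locate grains, and take sizes and outlines from the microscope. For the probe session, bring an overlay of the autoradiograph on a scan of the whole section, with the targets numbered and the orientation checked, since contact images can be mirrored. Thorium-rich grains will be bright in backscattered electron images, so you can find them quickly and place your analysis points there.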